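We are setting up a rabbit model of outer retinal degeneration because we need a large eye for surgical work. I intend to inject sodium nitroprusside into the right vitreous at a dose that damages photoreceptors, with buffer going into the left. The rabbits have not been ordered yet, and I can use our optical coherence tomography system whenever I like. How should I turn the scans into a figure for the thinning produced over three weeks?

Most people would start by dividing right-eye thickness by left-eye thickness. That works only if the left retina stays healthy. In ground squirrels, nitroprusside can damage the opposite eye, making the ratio understate or entirely miss the injury. The evidence is slim and does not establish that rabbits respond alike, so let your design check.

Order enough rabbits to randomize an age-matched group to buffer on both sides. Simply leaving the left eye uninjected would not guarantee its safety.

Take volume scans of both eyes beforehand, then revisit several registered positions on days 1, 3, 7, 14, and 21. Use the late visits for thinning, after confirming that any early distortion has cleared.

Express loss per eye as (starting thickness − later thickness)/starting thickness. Give each buffer-only rabbit one averaged value, and subtract that group's mean from the mean for drug-injected eyes. This is the figure you want.

Finally, test the dosed rabbits' left eyes against the buffer-only group, and count eyes with lesions on masked scans, because patchy damage can disappear in an average.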